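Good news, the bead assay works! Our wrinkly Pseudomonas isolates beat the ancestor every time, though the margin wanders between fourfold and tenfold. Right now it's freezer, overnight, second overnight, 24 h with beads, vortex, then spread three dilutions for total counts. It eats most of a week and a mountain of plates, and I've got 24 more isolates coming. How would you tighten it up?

I'd cut the plating first. Make tenfold dilutions in a 96-well plate with a multichannel and spot 10 microliters of each in triplicate, so one well-dried plate covers a sample. Count while the colonies are small. To distinguish wrinkly from smooth, tilt the plate to run the drops into tracks, or spread only the dilution your existing data predict.

Next, drop the second overnight. Matrix is costly, and in some wrinkly strains smooth cells, probably suppressor mutants, become a sizable minority after just one overnight and a day with beads. Start each replicate from a separate, freshly streaked wrinkly colony, disperse clumps, and adjust every inoculum to the same density, say an OD600 of 0.05. Compare both schedules once using the ancestor and two isolates to see whether scatter or smooth counts fall.

The wandering margin is just 0.4 log, which is ordinary for biofilm counts. The likeliest avoidable source is clumping, since wrinklies disperse poorly, followed by uneven rinsing. Fix the rinse number and volume, then vortex for a timed minute or two. If the microscope still shows clumps, try a few minutes in a sonicating bath, checking that counts don't fall. A shifting smooth fraction could contribute too, and total counts hide it. Your isolates may be stable, but check by scoring both colony types in the inoculum and bead harvest, and report the smooth fraction alongside total and wrinkly counts.

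Run the new isolates in batches of twelve, each on three separate days, with the ancestor and one established wrinkly in every batch. Compare log counts against that day's ancestor. If you only need to know which are strong attachers, screen all 24 by crystal violet first and save the beads for the interesting ones.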